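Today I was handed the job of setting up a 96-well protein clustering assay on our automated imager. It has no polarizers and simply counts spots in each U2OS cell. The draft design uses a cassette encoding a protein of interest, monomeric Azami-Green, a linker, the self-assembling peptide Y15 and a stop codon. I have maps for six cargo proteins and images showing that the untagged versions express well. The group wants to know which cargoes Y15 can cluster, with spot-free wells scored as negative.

I can see two ways this design could give me misleading negatives, and better spot detection would cure neither.

The first is built into every plasmid. Y15 is the last thing in the chain, where it may barely assemble. I will rebuild the cassette with Y15 first, then a short glycine linker, then the fluorescent cargo. For proteins needing a free N-terminus, I will end with linker, Y15, HA epitope, stop. All fifteen residues stay, since trimming weakens assembly.

I cannot assume this carries over to every cargo. The evidence is slight, and nobody knows why the tail helps. I will therefore run both new layouts beside the draft, comparing cells with matched expression.

The second problem is that spots appear to require oligomerization by the cargo itself. My fluorophore is monomeric, so a monomeric protein of interest could cluster below the resolution limit and score zero. I need a second readout, which our polarization plate reader can supply.

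Each plate will include untagged cargo, a tag disrupted by a central proline, and untransfected cells. I will subtract the untransfected signal from each channel and calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), using the parallel and perpendicular intensities and the detector correction G. N-terminally tagged superfolder GFP will be my positive control, with r expected near half its untagged value. Its granules are mostly nuclear, so my counting mask must include nuclei.

I will score spot-free wells with reduced r as probable small clusters. Where r is unchanged, I will review layout and expression before recording a failure. Then I will confirm the calls by pelleting lysates.

If the group insists on spots, I can co-express a tagged tetrameric scaffold in another color and measure recruitment. I should also tell them that these solid-like assemblies cannot serve as a reversible reporter.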